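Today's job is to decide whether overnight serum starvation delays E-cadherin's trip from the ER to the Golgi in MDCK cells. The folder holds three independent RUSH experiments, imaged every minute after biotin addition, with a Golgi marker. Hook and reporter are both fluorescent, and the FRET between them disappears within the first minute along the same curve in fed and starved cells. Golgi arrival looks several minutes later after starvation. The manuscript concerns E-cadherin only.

My first thought is about what this clock includes. Time from biotin addition covers uptake and unhooking as well as transport, so a treatment that slows release can pass for one that slows export. Extra RUSH cargoes would share that weakness. With release unmeasured, or with a claim about export in general, I would want a different release mechanism and an endogenous cargo needing no trigger.

Here, though, the FRET loss shows the reporter leaving its hook equally fast in both conditions. The delay must arise afterwards, and the claim covers only this protein. The existing RUSH movies are enough.

I will outline the Golgi from its marker, since starvation can fragment it, and calculate (G − Gbaseline)/(Gmax − Gbaseline) from the reporter intensity G in each cell. Then I will fit 1 − exp(−kt), adding a lag if the residuals require one, and obtain half-times from ln(2)/k plus any lag. I will report the starved-to-fed ratio with a confidence interval across experiments, as a result about E-cadherin transport.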